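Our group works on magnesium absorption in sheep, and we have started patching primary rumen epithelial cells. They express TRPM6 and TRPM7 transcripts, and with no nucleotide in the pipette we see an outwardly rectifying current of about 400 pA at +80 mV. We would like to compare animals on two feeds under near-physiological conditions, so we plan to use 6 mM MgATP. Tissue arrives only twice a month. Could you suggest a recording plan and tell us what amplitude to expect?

Plan for about 100 pA at 6 mM, and possibly much less. You may have read that TRPM6 makes the channel insensitive to MgATP, but that description comes from overexpression. In native mouse trophoblast stem cells, it only moves the IC50 from roughly 1.5 to 3.2 mM. Those values may not hold in sheep, so spend your first delivery checking them.

1. **Work out the cost of each concentration.** Start from I = 400 pA / (1 + ([MgATP]/3.2 mM)^1.8). This predicts about 280 pA at 2 mM, 210 pA at 3 mM, 125 pA at 5 mM and 100 pA at 6 mM. Transcripts do not guarantee much TRPM6 protein, and without it only about a tenth of the current would remain at 5 mM.

2. **Pick a level that serves your question.** Cytosolic MgATP spans roughly 2–7 mM, so I suggest 2 mM as physiological and easier to measure. Keep 6 mM only if you specifically need the upper range. If the feed effect depends on kinases, include a positive control for signalling.

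3. **Hold calculated free Mg2+ constant.** It is a separate inhibitor, with an IC50 around 0.6–0.7 mM. Holding it constant will not prevent the loss caused by MgATP.

4. **Alternate solutions within one preparation.** Compare zero and 2 mM at +80 mV once the current levels off, at around 400 seconds. Inward current is too small to use with external divalent cations present. If the ratio is far from 0.7, test several concentrations and fit your own IC50 and slope.

5. **Verify the current.** Check that it still rectifies outwardly and that high internal Mg2+ suppresses it. Do not read inhibition by MgATP as evidence that TRPM6 is absent.

6. **Set your numbers last.** Use amplitudes and variance from the chosen solution, including variation between sheep. Your 400 pA recordings could overstate power, because leak and noise matter more as the current shrinks.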